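A report that remembered dot positions drift toward four places in a picture sounds like the discovery of four places. Often, though, the analyst chose that number beforehand. The fit then merges neighbouring regions and misplaces their centres to accommodate it.

Likewise, a protein unfolding curve fitted with just two states can turn the steadying of one loose helix into a large gain in overall stability, probably because overlapping transitions pass for one. In each case, the output carries the error of a choice that was never tested.

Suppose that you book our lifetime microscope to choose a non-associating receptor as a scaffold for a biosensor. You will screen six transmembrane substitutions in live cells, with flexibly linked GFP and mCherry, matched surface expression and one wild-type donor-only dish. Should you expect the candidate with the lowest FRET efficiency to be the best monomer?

That single dish presets the baseline for all six candidates, much as the analysts preset their regions or states. Efficiency then has to accommodate any difference. A candidate whose GFP has a longer lifetime of its own will score too low, and could win your screen while still forming dimers. Unlike those analysts, you need no different technique, because your assumed quantity can be measured on the same microscope.

A substitution distant from GFP can change its donor-only lifetime by several tenths of a nanosecond, enough to cancel the whole FRET signal. The cause and frequency are unknown, and normal localisation and signalling don't exclude it. Please bring two dishes per candidate to every session, one with donor alone and one with donor plus acceptor, along with the wild-type pair and a non-interacting membrane control. Rank candidates by E = 1 − τDA/τD, taking both amplitude-weighted lifetimes from the same variant.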